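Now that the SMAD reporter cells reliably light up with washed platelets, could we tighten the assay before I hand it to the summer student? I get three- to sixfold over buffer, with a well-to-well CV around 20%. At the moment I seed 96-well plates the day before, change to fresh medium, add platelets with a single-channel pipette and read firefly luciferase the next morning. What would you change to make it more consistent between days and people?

I'd standardise the platelet addition first, since it probably contributes most of the avoidable scatter. Count every preparation, dilute it to a fixed concentration in assay medium, and add 100 µL per well with a multichannel, making the medium change and treatment one step. Rock the reservoir gently between columns, and fix the interval from blood draw to plate, ideally under two hours. Titrate once to find a dose below saturation.

For the cells, freeze a large bank, set a passage limit and seed a counted number, around 15,000 per well. Leave plates at room temperature for 20 minutes before incubating so they settle evenly, and fill the outer wells with PBS. Stick to one serum lot, at 0.5% during treatment if the cells tolerate it.

Replace "next morning" with a set time, such as 18 hours. Bring the plate and reagent to room temperature, use a glow substrate in white plates, and read after a fixed delay.

Every plate should carry buffer, a TGF-β1 standard curve from single-use aliquots, and platelets plus 10 µM SB431542, in quadruplicate. Reporting TGF-β equivalents makes days comparable, although donors will still differ. I'd only add Renilla normalisation if scatter persists.

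Finally, have the student run two plates alongside you with the same platelets, aiming for a CV below 15%.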